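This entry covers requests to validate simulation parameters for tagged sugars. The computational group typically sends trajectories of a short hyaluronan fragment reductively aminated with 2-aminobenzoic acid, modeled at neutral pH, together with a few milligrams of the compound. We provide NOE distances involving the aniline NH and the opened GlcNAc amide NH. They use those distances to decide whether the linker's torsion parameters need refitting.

1. Screen 1D spectra in 95% H2O across pH 6 to 10 at the acquisition temperature, sampling densely past 8.5. Near neutrality, aniline exchange can weaken NOEs and make sound parameters look wrong.
2. Include pH 9.4, the likeliest choice, because the amide withstands more base than generic rates predict. Only one compound underpins this number, so let your spectra decide.
3. Measure NOEs where the weaker NH performs best, because validation needs both.
4. Check proton and carbon shifts against pH 6 before releasing distances. Agreement supports testing neutral simulations with them, while disagreement could mean a different conformation.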